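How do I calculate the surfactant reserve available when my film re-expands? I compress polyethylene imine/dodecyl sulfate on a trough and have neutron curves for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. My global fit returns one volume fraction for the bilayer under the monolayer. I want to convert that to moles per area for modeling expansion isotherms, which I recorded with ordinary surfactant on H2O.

The amount stored beneath such a monolayer can depend on isotopic composition, so your global fraction may not describe your H2O film. Two contrasts can agree on substantial coverage while deuterated surfactant on D2O shows none.

Before converting anything, simulate each curve from zero coverage upward. Refit with common monolayer parameters, including bound polymer, and common extended-layer thicknesses. Let the bilayer and its underlying polymer take their own fractions in each contrast, including zero. Keep your original fit unless this clearly improves on it.

For each composition, the reserve is Γ = Σφd/(N_A V), summed over the submerged layers. Here φ is surfactant volume fraction, d is thickness, N_A is Avogadro's number and V is molecular volume. For the air-contrast-matched film, add the monolayer and check the total against the excess measured at Q = 0.01–0.03 Å⁻¹.

A zero for deuterated surfactant on D2O means no reserve was resolved, as that contrast mainly sees the accompanying polymer. Compare repeat films of all four compositions by ellipsometry before carrying any value into your isotherm model.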